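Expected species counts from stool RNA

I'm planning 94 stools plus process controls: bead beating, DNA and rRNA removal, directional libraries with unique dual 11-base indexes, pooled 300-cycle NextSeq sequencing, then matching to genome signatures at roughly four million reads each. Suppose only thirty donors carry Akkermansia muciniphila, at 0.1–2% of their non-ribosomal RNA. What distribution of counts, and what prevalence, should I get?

At four million reads, a share of 0.1–2% corresponds to 4,000–80,000 reads before losses. Akkermansia is Gram-negative and should open readily with bead beating. Its messenger RNA then passes through DNA and rRNA removal, although residual rRNA consumes some sequencing, and transcripts outside the distinguishing signatures go uncounted. Even a tenfold combined loss would leave the weakest carrier with about 400 reads, so missed carriers are unlikely.

Reads can also end up under the wrong donor. The pool will contain very roughly a million Akkermansia reads, and index hopping could spread appreciable numbers among non-carriers if indexes were shared. With unique dual indexes, however, a single hop creates an invalid pair that is discarded. Residual misassignment of roughly one in ten thousand or less would give about one read per sample at most, on average.

Physical transfer between wells before indexing escapes that protection. However, mimicking the weakest carrier would require about 5% of a sample's RNA to come from the strongest, far beyond ordinary trace carryover.

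The counts should therefore form two well-separated groups: thirty donors with thousands to tens of thousands of reads, scaled down by the usable fraction, and sixty-four with zero or a few. A cutoff within that gap and above the process controls, so that isolated reads are not called positive, should give a prevalence of 30/94, or about 32%.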